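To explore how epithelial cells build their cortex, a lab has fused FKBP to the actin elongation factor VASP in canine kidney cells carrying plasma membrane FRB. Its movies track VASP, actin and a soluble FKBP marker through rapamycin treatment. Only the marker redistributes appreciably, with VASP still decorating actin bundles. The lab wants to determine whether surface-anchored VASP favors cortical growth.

Release VASP from actin before judging its effect. Rapamycin captures only molecules that reach FRB, so retention on bundles can mimic inactivity. It follows that disassembly and capture should coincide: combine 500 nM latrunculin A with 1 µM rapamycin for about 15–20 minutes. Growth then requires usable monomers and continued anchoring, so wash into warm medium retaining only the rapamycin. Recovery starts within minutes, so image immediately. This recipe is extrapolated from DAAM1 and is unlikely to break attachments to other structures, so confirm that VASP reaches the surface before washing.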